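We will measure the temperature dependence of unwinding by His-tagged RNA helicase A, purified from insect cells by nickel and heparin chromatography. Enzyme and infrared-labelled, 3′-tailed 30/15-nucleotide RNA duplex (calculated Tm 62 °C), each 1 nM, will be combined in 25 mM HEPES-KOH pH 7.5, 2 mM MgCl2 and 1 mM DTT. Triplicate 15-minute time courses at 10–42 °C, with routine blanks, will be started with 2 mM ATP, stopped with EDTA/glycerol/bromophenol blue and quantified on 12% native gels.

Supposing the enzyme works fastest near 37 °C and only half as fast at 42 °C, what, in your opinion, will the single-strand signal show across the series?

RNA helicase A loads on the 3′ tail and uses ATP to displace the short strand, and the gel separates the released label from intact duplex. Thermal melting would give the same band, so the duplex must hold at 42 °C. If the 62 °C Tm was calculated for micromolar strands, dilution to 1 nM would lower it to roughly 50 °C. However, a 15-base-pair RNA helix melts sharply, and 2 mM magnesium stabilises it, so I would expect no more than a few percent to separate at the top temperature, which the blanks will measure. It should also survive stopping and electrophoresis at room temperature or below.

The single-strand signal should therefore follow enzyme activity. It will accumulate slowly at 10 °C, faster with warming, fastest near 37 °C, and at about half that initial rate at 42 °C, over a low background. The faster reactions may approach similar plateaus by 15 minutes, so the early slopes will show the optimum most clearly. The design suits its purpose.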